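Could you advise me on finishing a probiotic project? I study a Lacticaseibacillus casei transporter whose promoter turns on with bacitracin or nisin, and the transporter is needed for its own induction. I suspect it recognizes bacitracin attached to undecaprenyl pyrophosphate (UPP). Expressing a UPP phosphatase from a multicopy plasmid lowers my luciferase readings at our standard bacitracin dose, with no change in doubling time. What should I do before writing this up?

Delete the main UPP phosphatase and ask whether less bacitracin now produces a half-maximal response. Complex formation scales roughly with drug times target, so accumulated UPP should reduce that dose, the EC50. Your plasmid result is inconclusive for now, since extra enzyme can blunt a reporter generally while doubling time stays normal.

Run the parent, deletion, complemented and plasmid strains through full subinhibitory series of both drugs, with untreated wells. Read light per OD once it first steadies. Inspect the raw maxima, then set each curve's minimum to 0 and maximum to 100. Fit y = 100/(1 + (EC50/dose)^h), where h describes steepness, and use an F test to see whether separate EC50s beat a common one.

Nisin is your crucial comparison because it targets lipid II. A parallel shift for bacitracin alone supports your idea. Reduced maxima for both drugs, with superimposable scaled curves, indicate a general disturbance. Test a related sensor too.

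Finally, repeat with the transporter under an independent promoter to exclude feedback. Other groups have had mixed outcomes, so verify that any shift reproduces in your hands.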